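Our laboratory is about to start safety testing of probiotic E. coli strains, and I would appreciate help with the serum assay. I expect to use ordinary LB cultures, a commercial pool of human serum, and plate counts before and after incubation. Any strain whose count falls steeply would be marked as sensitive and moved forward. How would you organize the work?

I would change the cultures first, because a steep fall after LB cannot clear a strain. Nissle 1917 would pass your test, yet it multiplies in the same serum when raised in M9 glucose. It also resists serum when collected, without culturing, from the feces of mice colonized with it alone.

1. Inoculate every strain, plus Nissle, into LB and into M9 supplemented with 0.5% glucose and 1 mM thiamine. Shake for 24 hours at 37 °C.
2. Wash with PBS and resuspend at 2 × 10⁷ cells/mL.
3. Pipette 25 µL into 75 µL of serum. Plate immediately and again after three hours standing at 37 °C.
4. Express each result as a fold change, so that growth shows up as clearly as killing.
5. Confirm that Nissle died from LB and grew from M9. Otherwise, troubleshoot the serum activity, inoculum and medium before relying on the run.

Move a strain forward as sensitive in this assay only when both of its cultures are killed. Hold back one that survives from either as potentially serum resistant.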